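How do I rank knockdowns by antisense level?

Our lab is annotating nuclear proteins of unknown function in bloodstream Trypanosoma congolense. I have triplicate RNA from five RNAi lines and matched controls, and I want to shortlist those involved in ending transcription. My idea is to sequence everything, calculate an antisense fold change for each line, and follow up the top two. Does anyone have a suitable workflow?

Best answer: The standard workflow uses rRNA depletion and one score per line, but it could put a real hit at the bottom. In T. brucei, depleted libraries show the unit-wide antisense gain from losing H4v, yet stay almost flat when base J is lost. The J-dependent peaks appear in poly(A) libraries, probably because background antisense there is 10–100 times lower. Those libraries, in turn, barely show the H4v effect. Extra reads will not enlarge a diluted fold change.

Since your proteins are uncharacterized, divide every RNA sample between stranded oligo(dT) selection and stranded, random-primed rRNA depletion. Slide a 5 kb window along each strand in 1 kb steps, convert to reads per million mapped reads, and take knockdown over control within each library type. Verify that sense coverage holds steady.

Then rank termination-site peaks and whole-unit increases separately for each preparation, and shortlist anything reproducible in either. The T. brucei pattern may not carry over, so compare your controls across preparations to measure your own background. Follow up with nascent RNA to test for readthrough.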